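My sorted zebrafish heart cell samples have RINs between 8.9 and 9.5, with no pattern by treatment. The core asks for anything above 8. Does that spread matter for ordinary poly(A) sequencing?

No, that spread doesn't matter. RINs of 8.9 to 9.5 all indicate excellent RNA for poly(A) sequencing, and with no pattern by treatment, there's no reason to drop samples or include RIN in your model. Send them all, with the usual preparation:

- Check that each meets the core's minimum amount, ideally by Qubit or a Pico chip, since NanoDrop is unreliable for dilute RNA. If any fall short, use the same low-input kit for all of them.
- Ask for one library preparation batch, or balance treatments across batches.
- Keep the RNA at minus 80 °C, deliver it on dry ice and hold back an aliquot if you can, in case a library needs repeating.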